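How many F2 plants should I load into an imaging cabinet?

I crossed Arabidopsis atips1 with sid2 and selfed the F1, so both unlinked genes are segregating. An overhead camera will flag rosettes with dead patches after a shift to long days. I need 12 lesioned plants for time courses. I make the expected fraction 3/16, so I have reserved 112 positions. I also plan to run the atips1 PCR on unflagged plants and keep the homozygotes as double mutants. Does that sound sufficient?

Reserve about 340 positions, and add a sid2 genotyping assay. Your 3/16 assumes that atips1 homozygotes with one sid2 allele develop lesions. Although sid2 is usually described as recessive, one copy suppresses this phenotype. Only plants homozygous for both atips1 and functional SID2 should be flagged, and they are 1/16 of your F2. Your present booking would yield about seven.

Start by confirming this under the cabinet's lights. Find some atips1 homozygotes that are heterozygous for sid2 and image them beside atips1 single mutants. If only the controls develop patches, suspect dominant suppression. The check is worthwhile because the dominance is known from just one allele combination, and stronger induction could change it.

Next, calculate the yield. Among atips1 homozygotes, the lesioned share is a/4 + b/2 + c/4, with a, b and c being the lesion frequencies for zero, one and two sid2 copies. Multiply by 1/4 because atips1 also segregates. With a = 1 and b = c = 0, you get p = 0.0625.

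For roughly 97.5% confidence, Np − 2√(Np(1−p)) must be at least 12. With 340 plants, it is about 21.3 − 8.9, which just clears the target. Divide 340 by your germination rate to get the seed number. If space is tight, genotype seedlings first and load about 80 atips1 homozygotes.

During the run, match the controls for light, day length and age at transfer, since later induction produces fewer lesions. Within the atips1 homozygotes, test flagged against unflagged counts for both 3:1 and 1:3. If the controls are flagged reliably, consider suppression before adjusting the camera's detection settings.

Finally, genotype SID2 in both groups. Flagged plants should have two working copies. Among unflagged atips1 homozygotes, expect two heterozygotes for every true double mutant, so your proposed shortcut would mislabel most of them.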